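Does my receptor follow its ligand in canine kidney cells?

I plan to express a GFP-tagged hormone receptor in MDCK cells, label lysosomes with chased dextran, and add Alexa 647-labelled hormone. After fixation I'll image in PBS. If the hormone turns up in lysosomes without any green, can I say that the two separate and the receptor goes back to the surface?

No, that image would leave its fate open. FcRn-EGFP in human HMEC-1 cells, after six hours with an antibody ligand, can be invisible in fixed, ligand-filled dextran compartments, neutral buffer notwithstanding. It nevertheless appears with ligand in LAMP-1 compartments of permeabilized cells. Trapped acid and LAMP-1's wider coverage are both candidate explanations. The effect is established in that system, but don't assume yours is exempt.

Borrow the preparation that succeeds there:

1. Fix with 3.4% paraformaldehyde (15 minutes, room temperature).
2. Add 0.25 mg/mL saponin in neutral PBS (20 minutes, room temperature).
3. Stain with 10 μg/mL of an antibody recognizing canine LAMP-1, then fluorescent secondary in 0.25 mg/mL saponin.
4. Image at neutral pH, including cells without hormone and cells without the construct.

If green and hormone coincide with the marker beyond your controls, write "late endosomes/lysosomes", since LAMP-1 labels both. If green is still absent, either digestion or recycling could be responsible, so repeat the permeabilized preparation at earlier times or with lysosomal protease inhibitors.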